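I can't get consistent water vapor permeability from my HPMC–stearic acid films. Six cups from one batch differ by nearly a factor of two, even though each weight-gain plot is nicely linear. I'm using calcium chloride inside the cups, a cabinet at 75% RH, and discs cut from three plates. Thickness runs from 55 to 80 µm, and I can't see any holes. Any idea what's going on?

My best bet is that the discs really differ, because stearic acid migrates and crystallizes unevenly during drying. In order, I'd check these:

1. Lipid distribution may vary between plates or faces. Group your results by plate, position and side facing the humidity. Homogenize at 80 to 90 °C, standardize cooling and drying, and mount every disc the same way up.

2. Seals may leak, and a steady leak still gives a linear plot. Run two foil blanks, which should gain almost nothing, and seal with molten wax or greased gaskets.

3. Thickness may be adding scatter. Using one average could account for a factor of 1.45, so measure five points per disc. If a lipid skin controls transport, though, normalizing by thickness itself adds scatter, and raw transmission rates will agree better. Level the plates and cast equal mass per area.

4. Humidity may vary around the cabinet. Add a fan, rotate positions, and keep fresh desiccant about 6 mm below each film.

The quickest test is to remount your highest and lowest discs in each other's cups and positions. If the rates follow the discs, it's the film; otherwise, it's the setup.

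If scatter persists, use discs within 10% of a target thickness, test three per plate, and treat plates as your replicates.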